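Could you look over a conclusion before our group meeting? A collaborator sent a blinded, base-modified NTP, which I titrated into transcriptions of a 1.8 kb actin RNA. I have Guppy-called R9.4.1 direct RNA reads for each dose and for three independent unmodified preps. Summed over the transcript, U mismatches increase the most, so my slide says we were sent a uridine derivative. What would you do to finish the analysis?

Your increase is summed at U, the shakiest base for that pore and caller, and modified cytidine can produce the same pattern. Hold the slide until you have checked individual positions.

Calculate mismatches / (matches + mismatches) per position and subtract that position's average across your unmodified preps. Rank well-covered sites, then count bases in the top and bottom 5%. Name the base enriched at the top against both the bottom and the whole RNA, provided other cutoffs agree and control-only comparisons show nothing. This approach is lightly validated, so confirm with a known standard.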